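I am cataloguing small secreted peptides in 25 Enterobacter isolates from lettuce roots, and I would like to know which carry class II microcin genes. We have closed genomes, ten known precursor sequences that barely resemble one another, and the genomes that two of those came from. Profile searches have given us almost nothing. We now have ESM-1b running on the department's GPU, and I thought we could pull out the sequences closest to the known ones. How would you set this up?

Rank by Manhattan distance on unnormalized embeddings, because this choice can decide whether you find anything. Cosine, the usual default, can leave a true microcin off the shortlist for every query in a genome-sized search. Adding queries will not fix that. One untested explanation is that cosine discards useful information in vector length.

1. Extract every ORF of 30–150 residues from all six frames, since gene callers can overlook microcins.
2. Embed the ORFs and the full-length precursors with ESM-1b, and average over residues. Leave the vectors unscaled.
3. For each query q and ORF x, calculate d = Σ|qᵢ − xᵢ| and sort ascending. Euclidean distance, √Σ(qᵢ − xᵢ)², works about as well, but on unit-normalized vectors it gives exactly the cosine ranking.
4. Test the pipeline on your two source genomes, excluding self-matches. The other precursors should retrieve each known microcin within the top five. Use the entire genome, because a few hundred ORFs can hide the failure. The supporting evidence is limited and results vary between labs, so this check matters. Accept standardization or another metric only if it does at least as well.
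5. For each isolate, plot the 50 smallest distances per query. Favor ORFs that rank in the top two for several queries and are separated from the rest by a gap.
6. Inspect these for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and roughly 12–26% glycine. Look nearby for a peptidase-containing ABC exporter and a membrane fusion protein. Expect false positives, which may be most of the hits in some genera.
7. Search each genome separately for the conserved exporter. Finding it without a candidate suggests an overlooked microcin.

Record an isolate as "not detected" only after this exact pipeline passes step 4, and treat all hits as candidates until they are tested experimentally.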